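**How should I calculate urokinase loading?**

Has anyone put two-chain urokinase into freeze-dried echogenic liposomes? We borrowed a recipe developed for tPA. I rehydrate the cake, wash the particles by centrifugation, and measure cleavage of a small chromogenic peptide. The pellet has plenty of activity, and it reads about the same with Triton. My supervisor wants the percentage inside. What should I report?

**Best answer**

Reconstituted echogenic liposomes can let small peptides reach enclosed enzyme while keeping proteins away from it. Similar rates with and without Triton therefore don't show that yours are empty. Pellet activity won't settle it either, because it includes surface-bound enzyme.

PAI-1 inhibits urokinase, so use it to silence whatever is exposed. Make four aliquots of equal final volume: A gets buffer, B gets PAI-1, C gets 0.5% Triton, and D gets Triton and then PAI-1. Allow five minutes per addition, starting with four moles of active inhibitor per mole of enzyme. Dilute until rate tracks concentration, then take initial slopes.

Report 100 × B/A as enclosed, with 100 × D/C as background. You may be tempted to blame stubborn activity in B on old inhibitor. If it withstands more PAI-1 but collapses in D, you have measured your loading.

The evidence comes from tPA and is mixed even there, so validate this with free urokinase, confirming near-complete inhibition and measuring Triton's effect. Should C, corrected for that effect, clearly exceed A, switch to 100 × [1 − (A − B)/C].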